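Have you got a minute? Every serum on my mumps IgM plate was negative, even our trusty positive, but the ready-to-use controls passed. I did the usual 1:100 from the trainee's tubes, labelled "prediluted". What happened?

You most likely diluted the sera twice. If the trainee's tubes were already at 1:100, your step took them to 1:10,000, enough to turn even your trusty positive negative. The ready-to-use controls skipped both dilutions, so they passed.

Ask the trainee exactly what went into the tubes, and look at them: neat serum is straw coloured, whereas a 1:100 looks much like the diluent. To confirm, run one strip with the kit controls, your positive freshly diluted 1:100 from the original stock, and the trainee's tube of it with no further dilution. If both come up positive, you have your answer.

If only the fresh one works, the trainee's preparation was wrong, so discard those tubes. If neither does, suspect the sample diluent or any IgG/RF absorbent, which the controls also bypass, and try fresh bottles with a new aliquot of positive. If that fails and it's a capture kit, try another lot, since some kits' controls pass even when the antigen or detection antibody has failed.

Whichever it is, void the plate, withdraw any reported results and repeat from the original sera, including absorption if your kit requires it. In future, have tubes labelled with the dilution, diluent and date.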